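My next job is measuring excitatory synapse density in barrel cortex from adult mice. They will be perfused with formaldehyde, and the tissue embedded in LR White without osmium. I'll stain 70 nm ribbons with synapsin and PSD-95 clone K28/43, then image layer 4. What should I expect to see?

I'm reading abundance through a single antibody site, so I should ask what the specimen goes through first. Anything that hides or damages that site would lower my count without removing any protein.

K28/43 does have such a weakness. In embedded human autopsy cortex its specific signal almost disappears, possibly because the site changes after death, while siblings such as K28/77 still label synapses. With that material I would rescreen clones.

But formaldehyde-fixed mouse cortex in LR White, with no osmium, is exactly where this clone is established to work. I expect plentiful, distinct puncta beside synapsin, usually continuing through two or more sections. I'll stain with K28/43 and count as usual.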